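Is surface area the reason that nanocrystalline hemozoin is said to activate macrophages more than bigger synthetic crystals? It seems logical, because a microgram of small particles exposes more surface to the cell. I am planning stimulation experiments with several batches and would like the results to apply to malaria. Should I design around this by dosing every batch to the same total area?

It could be, but those nanocrystals are also poorly crystalline, and that could explain their lead instead. What is known is that they stimulate more per microgram than parasite-sized synthetic crystals in a mouse macrophage line. For primary or human cells, you would need to establish the order yourself.

I wouldn't dose by area. Parasite-sized crystals and ones four times larger boost nitric oxide about equally, so smaller doesn't always mean stronger. Area also won't tell you where you stand against natural pigment, which can be more active than acid-precipitated hemozoin that was never sized.

Make a reference batch with dropwise, stirred acidification followed by 18 undisturbed hours at 70°C. Wash it and confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy. Test your other batches against it at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, reading 24-hour nitrite and your own endpoint. Retire any that keep disagreeing.

Then spend your remaining effort on a comparison with natural pigment at equal heme. Use synthetic material where they match, and where they don't, state the difference and repeat the key experiments with natural pigment.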